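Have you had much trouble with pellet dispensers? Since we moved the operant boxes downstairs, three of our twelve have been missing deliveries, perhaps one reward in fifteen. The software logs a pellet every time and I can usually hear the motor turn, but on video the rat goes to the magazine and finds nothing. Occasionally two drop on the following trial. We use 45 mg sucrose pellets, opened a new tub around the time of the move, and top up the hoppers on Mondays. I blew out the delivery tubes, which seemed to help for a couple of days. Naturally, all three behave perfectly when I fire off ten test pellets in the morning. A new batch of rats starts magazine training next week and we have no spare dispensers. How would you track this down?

My best bet is that pellets are sticking in sugar dust, made tacky by damper air downstairs or shed by a crumblier new tub. The double drops suggest a pellet leaves the disc, lodges in the tube and gets knocked through by the next. Ten test pellets will miss a one in fifteen fault about half the time.

First check those three for tubes that sag, kink or run shallower since the move, and for tilted dispensers. Then count 100 to 200 deliveries from each after the day's sessions, stopping at any miss to find the pellet. One in the tube means residue or routing. If it never left the dispenser, look for fragments in the disc holes or a loose or misaligned disc.

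Empty the hoppers, brush the discs, wash the tubes in warm water and dry them overnight, since blowing leaves the sticky film behind. Refit them with a steep, continuous drop. Sieve the pellets, load only a day's worth and keep the tub sealed with desiccant.

If misses persist, swap a bad dispenser with a good one. A fault that follows it needs servicing, while one that stays points to the tube, wiring or a damp corner. Try another pellet lot too. Start the new rats only in boxes that pass 200 deliveries, adding a run in the nine good ones if necessary.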